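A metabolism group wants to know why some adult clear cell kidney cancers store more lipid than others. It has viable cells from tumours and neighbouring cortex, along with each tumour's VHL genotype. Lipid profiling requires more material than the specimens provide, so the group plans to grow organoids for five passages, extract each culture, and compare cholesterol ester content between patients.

Each extract averages tumour cells and any accompanying normal epithelium. Suppose their starting numbers are T and N, and they multiply by t and n per passage. After five passages, the tumour fraction is

f = 1 / [1 + (N/T)(n/t)^5].

If normal cells start at one tenth and n/t is two, they finish near four fifths. Apparent lipid differences could then reflect culture composition.

Because n/t is raised to a power, relative growth matters more than total yield. Omitting a factor multiplies it by Rn/Rt, where each R is growth without that factor divided by growth in rich medium. We therefore want Rt near one and Rn lower.

Genotype supplies neither number. Approximate both by withdrawing factors singly from equally seeded tumour and cortex cultures and counting organoids after two weeks. Generally, removing A83-01 or R-spondin1 meets the condition, so omit both from the outset. Retain EGF, which tumours usually need despite VHL loss.

This model assumes independent growth, which mixtures may violate. Follow the combined recipe across passages, checking morphology, 3p loss and VHL allele fraction before extracting lipids.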